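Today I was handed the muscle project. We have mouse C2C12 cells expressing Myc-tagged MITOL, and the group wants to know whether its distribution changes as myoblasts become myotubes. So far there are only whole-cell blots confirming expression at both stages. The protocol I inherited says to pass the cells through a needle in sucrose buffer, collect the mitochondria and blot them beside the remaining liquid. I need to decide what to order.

My first purchase should be NMS-873. Tagged MITOL can come off mitochondria in substantial amounts while fractions are being prepared, even with four membrane anchors. If my myotubes take longer to break, I could mistake a handling difference for an effect of differentiation. The suspect is continued extraction by p97/VCP, which this compound inhibits.

I'll put it in the cold lysis buffer at 10 µM and keep it out of the culture medium, where it could block real movement. Once the nuclei are gone, I'll collect a 3,000 × g pellet, a 100,000 × g pellet and the last supernatant. I'll probe equal cell equivalents for Myc, TOM20, PMP70 and LDH. My released share is the last supernatant over the three-fraction total, and that total should match the input.

How much can I assume? The evidence concerns overexpressed protein in human cells, and the drug's contribution hasn't been separated from that of the spins. Both stages therefore need a vehicle-only partner. Less soluble MITOL with the drug would point to loss in the tube. I'll also image intact cells before claiming any shift.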